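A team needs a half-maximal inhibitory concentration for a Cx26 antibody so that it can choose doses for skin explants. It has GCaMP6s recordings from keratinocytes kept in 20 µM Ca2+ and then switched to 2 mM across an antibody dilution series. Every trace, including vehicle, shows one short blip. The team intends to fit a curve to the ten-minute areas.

Restoring Ca2+ normally produces an influx spike and then a broad wave, possibly through store release. Thus area A = S + W, with the wave W dominating. Preincubation at 20 µM can remove W, shrinking the range available for inhibition while measurement noise remains. The fitted midpoint then becomes unreliable.

Repeat from 60 µM, confirming both phases in vehicle wells. The threshold is poorly established, so compare nearby concentrations for the best separation of blocked and unblocked responses. Then fit A(dose)/A(vehicle). Its midpoint guides dosing but need not mean that half the channels are blocked.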